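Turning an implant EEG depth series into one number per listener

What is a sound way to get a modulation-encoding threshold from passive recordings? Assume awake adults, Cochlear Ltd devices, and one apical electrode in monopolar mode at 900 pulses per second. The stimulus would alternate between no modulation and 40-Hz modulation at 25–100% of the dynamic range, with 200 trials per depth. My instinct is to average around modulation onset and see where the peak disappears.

The peak will disappear too early. Under those conditions, this cortical change response is usually undetectable at 25–75% depth. Yet around 80% of users have a steady-state response at 50–75%, which is neural activity phase-locked to the modulation. Extract both from each recording, or you will underestimate what is encoded.

Try the following in a few people first.

1. Present 200 trials at 100% depth and 200 at 50%, alternating 2.048-second unmodulated and modulated segments. Balance their loudness and make sure the change is audible.

2. Remove the implant artifact, which can imitate phase locking. One working approach is a custom recording at 262.144 kHz, with linear interpolation from 100 µs ahead of each pulse onset until 900 µs after it. Your rate allows this, but 1,000 pulses per second would leave no data. Take the mastoid opposite the implant, referenced to Cz, since channels on the implanted side remain contaminated.

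3. Throw out the worst 5% of trials by peak-to-peak amplitude.

4. For the steady-state response, test the modulated segments' complex 40-Hz Fourier coefficients against zero with Hotelling's T² at 0.05. For the change response, low-pass at 14 Hz and use that test on the waveform following onset.

5. Verify the source in every user, including those after the pilot, because cleaning sometimes fails. At full depth, record 300 epochs of 1.024 seconds per frequency at 34, 37, 40 and 43 Hz. Fit a line to unwrapped phase lag in degrees versus frequency. Slope/360 is latency in seconds. A value of 30–50 ms indicates neurons, and one near zero indicates the device.

Then let the 50% condition guide you. If a change response is there, take both measures to shallower depths. If it is absent and the steady-state response is missing or artifactual, the EEG is inconclusive, so run a behavioral test. If only a neural steady-state response survives, use it. It is not a proven stand-in for perception, so start by reporting its shallowest significant depth as an upper bound on the encoding threshold.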